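If you image a fluorescent azole in live yeast, loading it in buffer can leave even drug-susceptible cells dark. In *Candida albicans*, a coumarin-tagged azole at 1 µM gives no clear labeling in PBS, even with 2% glucose for energy. In the rich medium YPAD, it labels susceptible cells while high-efflux cells stay dark. The standard efflux dye rhodamine 6G does the reverse: it separates these strains in PBS with glucose and labels neither in YPAD. Borrowing rhodamine's loading conditions therefore makes susceptible cells look resistant, or a working probe look useless. The likely explanation is that the azole accumulates when cells are growing and making ergosterol, although the medium's chemistry could instead determine how much probe reaches them.

1. Load the azole in YPAD. A workable preparation is to dilute an overnight culture 1:50, shake it for two hours at 30 °C, and add the probe directly. Keep PBS for the final washes and mounting.

2. Use the lowest dose that labels clearly, starting with 1 µM for two hours. At 10 µM, staining is visible within one hour but saturates by two.

3. Compare strains after the same loading time, for which two hours is workable. In susceptible cells, signal from the probe's more potent enantiomer rises sharply after about 150 minutes, while signal from the weaker one levels off. A possible explanation is that the probe's own antifungal action makes the membrane leaky, though the enantiomers could instead differ in binding or efflux.

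4. Include a susceptible control of the same species in every run, and interpret dark cells only when that control is labeled.

5. Measure minimum inhibitory concentrations separately to judge resistance. Even in YPAD, brightness does not track them across strains of the same species.

YPAD loading works for both enantiomers. It also labels *C. parapsilosis* and *C. glabrata*, but *C. glabrata* gives similar signals whether susceptible or resistant, and these can be as dim as those of high-efflux *C. albicans*. The failure in buffer is known for this kind of probe at 1 µM in *C. albicans*, so do not assume that buffer either works or fails elsewhere.

For another probe, dose, strain or species, split growing susceptible and known high-efflux cultures into PBS, PBS with 2% glucose, and YPAD. Add probe, starting at 1 µM, and image after two hours at fixed settings alongside unstained cells. Use the medium that labels the susceptible strain and separates the pair, with YPAD as your first choice.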